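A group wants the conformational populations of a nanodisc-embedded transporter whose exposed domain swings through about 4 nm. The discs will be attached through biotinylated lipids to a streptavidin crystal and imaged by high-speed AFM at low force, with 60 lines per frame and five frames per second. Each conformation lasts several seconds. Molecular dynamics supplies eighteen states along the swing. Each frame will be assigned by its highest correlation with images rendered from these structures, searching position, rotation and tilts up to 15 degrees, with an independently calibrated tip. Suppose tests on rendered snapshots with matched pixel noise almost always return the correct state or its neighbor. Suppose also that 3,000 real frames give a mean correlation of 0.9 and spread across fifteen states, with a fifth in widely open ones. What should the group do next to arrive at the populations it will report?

Recovery of the correct state from rendered snapshots shows that pixel noise alone will not scatter assignments across fifteen states. Independent calibration limits errors from tip shape, and low force makes deformation less worrying. The correlation of 0.9 says less, because the disc's overall outline can supply much of it whichever state is fitted.

A real frame, however, takes 200 ms to collect, at about 3 ms per line. Conformations lasting seconds will seldom change within it, but does the particle hold still? The streptavidin crystal anchors lipids through flexible linkers, and those lipids belong to a fluid bilayer. The disc can rock, and the transporter can rotate and shift within it, much faster than a frame is acquired. Successive lines may therefore record different poses of one conformation. Searching position, rotation and tilt fits only one pose to the whole frame, and the snapshot tests never challenged that assumption.

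The error could be substantial. Eighteen states across 4 nm are about 0.24 nm apart, so a displacement of just 1 nm spans roughly four states. A domain caught in several positions can look broadened or extended, and the fit may explain that shape by choosing an open structure. One or two true conformations could thus yield a wide distribution, including the apparently open fifth. Collecting more frames would only make that biased histogram more precise.

The existing movies offer a test. Real open conformations should persist for ten or more consecutive frames, whereas assignments caused by rapid motion should flicker. Persistence alone would not exclude a steady bias from blurring, so the fitting also needs a test in which the true state is known.

The group should withhold the histogram, examine assignments in time order, and refit synthetic movies rendered line by line from fixed conformations undergoing plausible tethered motion. It should then report time spent in persistent classes, merging states that those movies cannot distinguish. Fewer than fifteen will very probably survive, while the open population could prove real or largely disappear.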